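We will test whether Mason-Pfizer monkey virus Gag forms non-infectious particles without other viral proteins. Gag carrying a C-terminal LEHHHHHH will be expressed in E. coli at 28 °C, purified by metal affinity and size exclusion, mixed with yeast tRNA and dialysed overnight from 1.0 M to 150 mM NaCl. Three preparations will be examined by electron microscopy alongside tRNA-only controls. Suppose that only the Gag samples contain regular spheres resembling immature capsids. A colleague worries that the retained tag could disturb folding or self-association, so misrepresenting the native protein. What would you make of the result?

I first ask what this assembly method relies on. Lowering the salt lets retroviral Gag bind nucleic acid, which brings molecules together so that their capsid domains can form a lattice. There is no membrane, which could matter for a Gag that normally assembles at one. Mason-Pfizer monkey virus, however, naturally builds its immature capsids in the cytoplasm before they reach a membrane. Its Gag is well suited to the method, and neither the missing lipid nor the lack of myristoylation in E. coli should prevent shell formation.

Could the tag mislead? It adds eight residues at the far C-terminus, beyond nucleocapsid and p4, well away from the main lattice contacts. If it disrupted folding or association badly, I would expect no particles or irregular aggregates, and regular spheres argue directly against that. To give a false positive, it would have to create a capsid-like shell from a protein otherwise unable to make one. Histidine tags can cluster through stray metal ions, but size exclusion and dialysis remove most free metal, and such clustering is a poor explanation for regular curvature and size. A modest effect on yield or kinetics remains possible, but would not change a yes-or-no answer.

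I also consider whether the spheres could be bacterial material, which the tRNA control would not reveal. Vesicles or host complexes would have to survive two different purification steps in quantity and resemble immature capsids in all three preparations. That seems unlikely.

I would take the result as good evidence that this Gag assembles into immature-like particles without other viral proteins, in the presence of RNA under these conditions. The tag does not undermine that conclusion. Removing it would be worthwhile only for finer claims about native assembly efficiency or exact structure.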